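An enzymologist naturally assumes that cold keeps an extract safe. However, the enzyme catechol 1,2-dioxygenase can lose its activity on freezing, and in crude extracts it fades even in the refrigerator. The mechanism is unknown, but a working gene can end up labelled inactive.

Frozen storage also weakens Pma1, a proton pump in yeast membranes, even with protective glycerol. Other enzymes keep supplying a signal that disguises the loss. Each time, a step intended to preserve the sample diminishes the very thing being measured.

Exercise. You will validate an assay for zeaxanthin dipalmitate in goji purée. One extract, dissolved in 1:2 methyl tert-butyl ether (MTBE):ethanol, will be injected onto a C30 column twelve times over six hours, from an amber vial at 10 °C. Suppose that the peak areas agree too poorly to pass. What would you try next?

Solution. These injections count as replicates only if chilled extract stays equivalent to fresh. The tray is our freezer, the ester our vulnerable enzyme, and MTBE, like glycerol, may protect less than expected. Later injections would read low, and a steady decline could be mistaken for an erratic injector.

This ester does lose about 11% of its signal per hour at 10 °C. It probably crystallizes, so the remedy differs from rushing an enzyme assay: keep it dissolved.

Warm the vial to room temperature, mix and reinject. A recovered peak would support precipitation. Then set the tray to 20 °C, where the signal is stable, and rely on 0.1–0.2% butylated hydroxytoluene in the extraction solvent to control oxidation. Inject your strongest extract hourly for six hours, and reassess precision once the trend is flat.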